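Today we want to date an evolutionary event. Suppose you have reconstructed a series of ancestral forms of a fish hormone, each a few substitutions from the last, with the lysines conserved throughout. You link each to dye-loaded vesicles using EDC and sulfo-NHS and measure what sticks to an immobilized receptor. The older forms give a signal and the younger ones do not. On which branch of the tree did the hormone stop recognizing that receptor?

Before you mark a branch, ask whether recognition was lost at all. Your plate reports on a hormone together with its attachment, and this chemistry lets each ancestor attach in its own way. Conserved lysines do not protect you. Other substitutions probably change which lysines react, or how the protein meets the negatively charged membrane, so it couples sparsely or face down. That mechanism is unproven, but the consequence matters: you could be dating a change in coupling behavior.

So give every ancestor the same handle. Place an Avi-tag at a terminus far from the binding face, biotinylate it with BirA, clear the free biotin, and check by gel shift that labeling is nearly complete. Divide one preparation of streptavidin vesicles among the proteins. Titrate, beginning near 1–4 nM protein with 1 µM lipid, and compare at one molar loading that does not exceed the peak. Run each on blocker alone, too.

Then test the ancestors flanking any remaining loss, uncoupled, by surface plasmon resonance. Only a loss that survives belongs on your tree.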